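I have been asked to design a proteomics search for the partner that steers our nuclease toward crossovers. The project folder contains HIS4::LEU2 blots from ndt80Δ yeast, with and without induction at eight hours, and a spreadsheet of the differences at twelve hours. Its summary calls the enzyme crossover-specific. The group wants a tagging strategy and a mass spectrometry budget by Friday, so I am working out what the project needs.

A search for a steering partner assumes that there is a bias to explain, and this spreadsheet cannot establish one. Cells held by ndt80Δ go on making breaks and noncrossovers. After induction, our enzyme probably consumes some of the young intermediates behind that background. The uninduced value would then be too much to subtract, and even-handed cutting could pass for crossover specificity.

My first budget item is therefore a new measurement in a REC104-FRB anchor-away strain. I will allow about seven hours for normal junction formation, add 1 µg/mL rapamycin to end breakage, and wait about an hour before inducing. A portion given only rapamycin must hold steady for junctions and both products. If it drifts, I will check depletion and induce later.

From the induced flask alone, I will take the rise in crossovers between induction and twelve hours and divide it by the rise in noncrossovers. A ratio well above one would justify the search. A ratio near one would leave no strong bias to explain at this hotspot. The mass spectrometry booking can wait for that number.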